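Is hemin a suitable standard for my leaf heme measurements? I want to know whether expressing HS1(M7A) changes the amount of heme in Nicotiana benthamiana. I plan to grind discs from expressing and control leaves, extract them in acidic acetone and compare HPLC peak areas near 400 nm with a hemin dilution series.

Yes. Hemin's trouble arises with living N. benthamiana discs, where a surfactant-free soak leaves HS1(M7A) without a detectable response. Reports vary by lab, so anyone doing that should test their tissue. Your standard goes straight onto a column, and needs neither uptake nor a sensor response.

Prepare fresh dilutions in solvent matching your extracts, spanning their expected concentrations. Run everything identically, confirm retention time and spectrum, and fit peak area against amount. Correct for dilution and spike recovery, divide by tissue mass, and report heme from your hemin curve.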